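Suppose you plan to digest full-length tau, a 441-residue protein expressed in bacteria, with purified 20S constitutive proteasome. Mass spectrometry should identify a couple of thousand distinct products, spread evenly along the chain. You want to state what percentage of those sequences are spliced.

**What would most people calculate first?**
They would divide unique spliced sequences by all unique sequences, using one minimum length.

**When does that mislead?**
It misleads when short synthetic peptides stand in for proteins. About half of products keeping a substrate end score as spliced, against one in eight internal products, and digested synthesis impurities can imitate splicing.

**Does either problem affect this experiment?**
No. Tau is a long, expressed protein, so it has no chemical synthesis impurities, and its end-containing products are too few to matter. Report the single pooled percentage.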